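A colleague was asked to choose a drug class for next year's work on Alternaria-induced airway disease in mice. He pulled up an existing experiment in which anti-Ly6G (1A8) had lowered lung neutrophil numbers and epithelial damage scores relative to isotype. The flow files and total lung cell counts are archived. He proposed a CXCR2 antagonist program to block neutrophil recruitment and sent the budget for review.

Most reviewers would confirm that neutrophils fell and approve the budget. That could fund the wrong target, because eosinophils in allergic lungs can bear Ly6G and be depleted by 1A8 as well. He should first extract absolute eosinophil counts, gating on Siglec-F, CD11b, low CD11c and high side scatter without using Ly6G. If they dropped, he needs an isotype-controlled anti-CCR3 experiment that removes at least as many eosinophils while preserving neutrophils. Should damage persist, the neutrophil program has support. Should it ease, he ought to test 1A8 in eosinophil-deficient mice before committing the money.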